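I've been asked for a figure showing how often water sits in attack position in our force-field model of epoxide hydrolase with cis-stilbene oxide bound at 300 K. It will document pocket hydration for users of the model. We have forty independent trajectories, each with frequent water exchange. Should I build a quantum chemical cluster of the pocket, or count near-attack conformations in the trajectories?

Most people would worry about water stuck where it started, but frequent exchange in forty runs disposes of that. What gives me pause is counting poses beside phenyl-bearing carbons. An early sign misleads when it is used to vouch for a later, harder event. If I were predicting enantioselectivity, these counts could be no better than chance, apparently because ring clashes and alignment count only once the bond is forming. I would then need both transition states from a large DFT cluster.

But this figure makes no claim about a later event. The occupancy of that position in the model is itself the quantity wanted, and counting measures it directly. An optimized cluster wouldn't supply a fraction of time at all. I'll count the frames that meet our usual distance and angle criteria and plot the occupancy.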